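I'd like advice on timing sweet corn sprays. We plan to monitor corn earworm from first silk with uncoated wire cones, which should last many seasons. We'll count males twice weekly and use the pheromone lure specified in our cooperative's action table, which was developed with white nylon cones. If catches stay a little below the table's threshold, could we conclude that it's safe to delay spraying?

You would be reading counts from one device against a scale made for another that looks different. A catch reflects both how many animals are present and how readily they find the trap, and matching the scent doesn't ensure equal efficiency if they also navigate by sight.

Earworm males apparently do, favoring traps that are bright against the crop at night. Bare wire can collect less than half of what white nylon does. A count just below threshold could therefore represent a flight well above it, and waiting could cost you damaged ears.

Base this season's decisions on white nylon cones, as the table assumes. If you want to move to wire, wrapping cone and collector in white cheesecloth, with the entrance left open, will raise its catch. However, the increase is variable and may take you past nylon, so wrapping doesn't make the table valid. Run wrapped and nylon traps in replicated pairs with identical lures, counting and exchanging positions daily, and recalibrate the threshold locally before letting the wire traps decide a spray.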